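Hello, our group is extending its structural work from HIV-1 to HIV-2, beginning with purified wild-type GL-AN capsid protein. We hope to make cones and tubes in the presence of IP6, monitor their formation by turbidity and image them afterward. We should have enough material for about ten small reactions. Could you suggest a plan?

Most people would reach for their HIV-1 NaCl buffer, then add more salt if it stayed clear. For GL-AN CA, expect little or no assembly in NaCl, and inconsistent success even at 3 M or higher. Around 1 M glutamate with IP6 sets it off within minutes.

I'd spend five reactions this way:

- Make the first your reference, with 200 µM CA in 50 mM potassium HEPES at pH 7.0, 1 M potassium glutamate and 1 mM IP6. An hour at 37 °C should produce cones, tubes and some spheres.
- In the next three, replace only the salt, using 1 M sodium glutamate, 1 M NaCl and 3 M NaCl. Findings are mixed across labs, so you need your own comparison.
- Run the fifth in glutamate at pH 6.0, where spheres should predominate.

Read turbidity at 350 nm and use electron microscopy to distinguish ordered particles from aggregates. If all five fail, revisit the preparation and the recipe. If the reference works and NaCl falls short, use the reference conditions for your remaining five.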